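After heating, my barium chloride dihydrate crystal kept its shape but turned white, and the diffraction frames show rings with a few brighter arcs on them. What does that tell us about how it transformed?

It dehydrated to a pseudomorph, a mass of small crystallites inside the original outline, with pores and cracks that scatter light and make it white. The rings show that many crystallites are randomly oriented, while the arcs show that some share a preferred orientation.

That suggests partial topotaxy, with the parent lattice guiding some of the product and cracking or independent nucleation scrambling the rest. It isn't proof, because growth from a surface can also produce texture. Arcs that occur in the same positions relative to the parent axes in several crystals would be much stronger evidence, and their angular length gives the spread of orientations.

First integrate the rings and compare them with the monohydrate and anhydrous patterns, checking whether the arcs belong to the same phase or to leftover dihydrate. The expected mass losses are 7.4% for one water and 14.7% for both.

Next, index a fresh crystal of 0.1 to 0.2 mm and warm it slowly on the diffractometer in dry nitrogen, without remounting, stopping when product first appears. Use narrow frames, as wide rotations smear out texture. If you have to use an oven, heat the crystal on its mount and protect it from room air afterwards, since the product readily rehydrates.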